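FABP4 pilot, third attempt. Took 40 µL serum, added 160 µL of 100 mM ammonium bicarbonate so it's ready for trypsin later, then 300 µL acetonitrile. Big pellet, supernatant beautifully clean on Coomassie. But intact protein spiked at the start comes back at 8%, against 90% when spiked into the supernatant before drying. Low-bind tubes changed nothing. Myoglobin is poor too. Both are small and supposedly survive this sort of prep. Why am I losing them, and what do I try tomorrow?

Your FABP4 is almost certainly in the pellet, and the first fix to try is plain water in place of the bicarbonate, still at 60% acetonitrile. The 90% late spike clears drying and everything after it, and low-bind tubes making no difference argues against adsorption.

With water, there is a narrow window around 60 to 65% where albumin precipitates and many small proteins stay soluble. Added salt makes them drop out at lower percentages, closing that window while the gel still looks clean. Bicarbonate probably does this too, which the tubes below will check. It also holds the mixture near pH 8, where FABP4 and myoglobin, both with roughly neutral isoelectric points, carry little net charge. Next, 60% may simply be too much solvent for these proteins. Physical trapping in the pellet could contribute, but retained liquid alone wouldn't explain a loss this large.

Tomorrow, dilute 40 µL of spiked serum with 160 µL of water, 1% formic acid or your current bicarbonate. Give each either 200 or 300 µL acetonitrile, for 50% or 60% final, making twelve tubes with duplicates. Add the solvent while mixing, stand for 15 minutes at room temperature and spin at 14,000 g for 10 minutes. Dry the same proportion of each supernatant, and only then add bicarbonate, checking that the pH is about 8 before trypsin. Include a late spike and an unspiked control for each condition, since suppression and endogenous recovery will change too.

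If water or acid restores recovery at 60%, the buffer was responsible. If only 50% helps, try more water at 60% before settling for less solvent, since serum brings its own salt. Expect more albumin with acid or less solvent, and scale the trypsin accordingly. Choose on FABP4 signal to noise and reproducibility, even if that lane looks worse. For a quick preview, run extra tubes with enough myoglobin to see on Coomassie and compare pellet with supernatant.

Keep the pellets, as re-extracting with the best solvent mixture may recover trapped protein. If nothing gives usable recovery, switch to antibody capture of FABP4 or a signature peptide. Endogenous levels are typically only tens of ng/mL, so make sure the winning condition detects it in unspiked serum.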